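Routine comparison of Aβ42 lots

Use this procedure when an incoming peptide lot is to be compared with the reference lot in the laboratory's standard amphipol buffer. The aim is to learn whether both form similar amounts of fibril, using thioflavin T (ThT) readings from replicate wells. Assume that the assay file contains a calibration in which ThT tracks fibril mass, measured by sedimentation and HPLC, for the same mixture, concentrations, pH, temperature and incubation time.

1. Note the calibration on the run sheet. Low ThT with amphipol ordinarily calls for microscopy, because Aβ42 monomer in an eightfold mass excess of non-ionic amphipol at pH 9.0 forms fibrils with little signal. Here, fluorescence already tracks a dye-free measure, so that concern does not apply.
2. Incubate both lots exactly as specified, since the calibration covers those conditions.
3. Subtract matched blanks to remove background from the buffer and dye.
4. Compare the corrected readings and report relative fibril formation from ThT alone.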